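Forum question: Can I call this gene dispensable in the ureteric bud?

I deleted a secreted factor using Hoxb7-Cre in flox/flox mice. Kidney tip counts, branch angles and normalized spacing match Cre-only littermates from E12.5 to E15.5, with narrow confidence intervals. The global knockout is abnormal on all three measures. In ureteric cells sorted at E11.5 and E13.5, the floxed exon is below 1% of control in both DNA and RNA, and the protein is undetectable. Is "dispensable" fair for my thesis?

Best answer: Yes, for the tissue, traits and stages you examined.

A normal conditional mutant misleads when the driver leaves working copies behind. Surviving producers can supply a secreted factor to their neighbors, so even a standard early driver may miss a defect that a later one reveals. Labs have mixed experience of this, which is why you should check each pairing of driver and allele.

Your sorted cells are that check. With a fraction p of alleles deleted, the null fraction lies between max(0, 2p − 1) and p. Your p exceeds 0.99, so more than 98% of cells are null. You measured the gene itself, in the right cells, as branching began, and its product is gone too. You also scored traits that the global knockout disturbs. A second driver would add little.

Go ahead and write: "Ureteric expression of the gene is dispensable for tip number, branch angle and spacing from E12.5 to E15.5." A paralog or neighboring tissue could be compensating, which combined deletions can test, but your sentence would still hold.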